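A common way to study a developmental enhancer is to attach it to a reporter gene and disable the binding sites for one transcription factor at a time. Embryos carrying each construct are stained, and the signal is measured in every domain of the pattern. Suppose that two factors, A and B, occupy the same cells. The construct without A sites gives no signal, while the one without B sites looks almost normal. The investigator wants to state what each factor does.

A blank reporter looks the same whether it has lost an activator or lost its protection from a repressor. A repressor that is normally blocked also leaves little trace when its own sites are removed. Assign neither role, therefore, until you have mutated both sets of sites together, even though one single mutant is already blank.

Stain all four constructs in one batch and normalize each domain to a co-stained reference, since scaling to each embryo's maximum conceals overall changes. Calculate B mutant minus wild type, then double mutant minus A mutant.

If the first difference is about zero or slightly negative and the second is clearly positive, the A sites prevent repression through the B sites. This is counter-repression, and it does not exclude additional activation by A. Two positive differences indicate an ordinary repressor opposing an activator. Without rescue, A remains a plausible activator, although it might block an untested repressor.

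How often enhancers work this way is unknown. Attribute the roles to the sequences until separate evidence identifies the proteins.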